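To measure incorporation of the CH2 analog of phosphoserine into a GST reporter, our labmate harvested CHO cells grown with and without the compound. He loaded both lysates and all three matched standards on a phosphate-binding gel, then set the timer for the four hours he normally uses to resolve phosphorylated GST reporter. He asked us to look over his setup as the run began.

He should reset the timer. On Phos-tag gels, a run that resolves phosphoserine from serine can leave the analog too diffuse to measure properly. Despite what its pKa implies, the analog can be retarded far more than either, so it separates early. For an 8% gel at 25 mA, he should try 100–120 minutes and accept one shared serine and phosphoserine band. Incorporation is the high, compound-dependent band's share of both bands on a full-gel blot. His standards must confirm that position, since it is only sparsely documented.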